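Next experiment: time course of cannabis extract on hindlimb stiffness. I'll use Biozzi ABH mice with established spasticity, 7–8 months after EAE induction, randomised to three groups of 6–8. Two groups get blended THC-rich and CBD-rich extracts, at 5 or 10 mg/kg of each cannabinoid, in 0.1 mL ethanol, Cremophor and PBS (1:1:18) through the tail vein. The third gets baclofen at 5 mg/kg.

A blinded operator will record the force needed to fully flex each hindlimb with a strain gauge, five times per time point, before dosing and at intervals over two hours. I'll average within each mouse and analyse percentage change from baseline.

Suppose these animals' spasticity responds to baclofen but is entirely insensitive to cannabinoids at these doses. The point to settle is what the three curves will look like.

The straightforward prediction is that baclofen lowers the force needed for flexion while both extract curves stay near baseline.

With no vehicle group, though, anything else that loosens the limbs over two hours would look like an extract effect. The candidates are the vehicle and the repeated stretching. Each injection contains 5 μl of ethanol, about 4 mg, or roughly 0.15 g/kg in a 25 g mouse. That is around a tenth of a dose that causes clear motor impairment, and it is cleared quickly. The same small volume of Cremophor is not expected to relax muscle. Stretching can briefly ease a spastic limb, but the baseline uses the same five flexions as every later reading, and tone has time to recover between sessions. The underlying disease, established over months, will not drift appreciably in two hours. None of these is likely to produce a sustained fall resembling a drug response.

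The plain prediction therefore holds. The 5 and 10 mg/kg extract curves will overlap around 0% change, with modest scatter from handling and measurement and no consistent ordering by dose. The baclofen curve will drop within about 10–30 minutes, by some tens of percent as a rough estimate, and remain below baseline for most or all of the two hours. It will level off well above zero force, because passive joint and muscle stiffness remains.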